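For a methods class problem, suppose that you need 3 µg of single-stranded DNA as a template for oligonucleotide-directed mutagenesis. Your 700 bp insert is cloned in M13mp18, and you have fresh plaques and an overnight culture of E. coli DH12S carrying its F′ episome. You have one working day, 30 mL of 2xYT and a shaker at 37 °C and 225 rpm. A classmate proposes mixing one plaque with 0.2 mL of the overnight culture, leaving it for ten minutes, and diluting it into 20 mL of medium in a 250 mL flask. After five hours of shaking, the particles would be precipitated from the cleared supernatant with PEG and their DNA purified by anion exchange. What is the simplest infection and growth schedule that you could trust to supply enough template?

How much phage do I need? The recombinant genome is about 7,250 + 700 = 7,950 nucleotides. At 330 daltons each, one genome weighs 7,950 × 330 × 1.66 × 10⁻²⁴ g, or about 4.4 × 10⁻¹⁸ g. Allowing for half to be lost in purification, I need 6 × 10⁻⁶/(4.4 × 10⁻¹⁸), or about 1.4 × 10¹² particles. Spread over 20 mL, that is 7 × 10¹⁰ per mL, below the 10¹¹ to 10¹² that a healthy M13 culture ordinarily reaches.

Can I count on overnight cells being infectable? M13 needs F pili, and stationary cells may have few, so the ten-minute incubation might achieve little. But the episome is stated to be present, and the cells will make pili as they resume growth at 37 °C. The phage stay in the flask and can infect them then. A fresh plaque also brings along infected cells that are already secreting phage. A separate log-phase starter therefore buys little.

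Could the culture saturate before the infection spreads? The inoculum is diluted about 20/0.2 = 100-fold, leaving between six and seven doublings to regain its starting density, since 2⁶ = 64 and 2⁷ = 128. M13 is released continuously without killing its host, and multiplies much faster than the cells do, so it should catch up even if this recA strain grows somewhat slowly.

Do I need a helper phage, more air or more time? M13mp18 encodes everything required for packaging, and 20 mL in a 250 mL flask is well aerated at 225 rpm. Longer growth would give deletion variants more opportunity to take over, whereas a 700 bp insert grown briefly from a fresh plaque is unlikely to cause trouble.

Which schedule would I trust, then? I would use the classmate's as proposed: mix one plaque with 0.2 mL of overnight culture, wait ten minutes, dilute into 20 mL of 2xYT, and shake for five hours at 37 °C before clearing and precipitating. I am quite confident that it will supply more than 3 µg within the working day.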